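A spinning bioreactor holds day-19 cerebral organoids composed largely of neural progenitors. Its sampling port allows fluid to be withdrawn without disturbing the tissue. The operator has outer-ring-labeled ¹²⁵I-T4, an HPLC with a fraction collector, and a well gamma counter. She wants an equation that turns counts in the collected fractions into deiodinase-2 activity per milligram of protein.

Follow the product to the counter. If enzyme in m milligrams of protein works at specific rate v for t hours, then roughly:

T3 recovered = v × m × t × s × e.

Here s is the share surviving deiodinase-3, and e is the share reaching the sample. For reactor fluid both are unknown, so recovery can approach zero despite substantial v. Progenitors might keep e low by holding T3, though this is unproven.

Solving for v requires pushing both shares toward one. For e, sonicate harvested organoids on ice and, after incubation, extract the entire reaction with two volumes of cold methanol. For s, include 10 nM unlabeled T3 as a competitor, raising it if T2 appears.

Begin piloting with 50–100 µg protein, freshly purified tracer, 1–2 nM T4 and 20 mM dithiothreitol at 37°C for 1–3 hours.

Let f be T3's share of all collected counts, minus the tissue-free blank's share. Either outer-ring iodine can leave, so only half the tracer conversions yield radioactive T3. Therefore:

v = 2 × f × total pmol T4 ÷ (m × t).

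This gives enzyme capacity, provided formation is linear and T4 consumption stays below 20%.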